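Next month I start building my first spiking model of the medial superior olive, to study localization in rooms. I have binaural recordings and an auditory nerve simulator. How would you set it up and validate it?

I would start with a small population of single-compartment coincidence detectors, and validate it on anechoic sounds before using the room recordings. Brian2 is a convenient simulator.

- For the input, use about 12 to 20 frequency channels from 200 to 1500 Hz, with independent high-spontaneous-rate fibers. Scale recordings to about 60 to 70 dB SPL with the same gain for both ears, and resample to the nerve simulator's required rate.
- Add spherical bushy cells receiving two or three fibers each. Keep a bypass, so you can test what this stage contributes.
- For the olivary cells, begin with a Rothman and Manis type II model, whose low-threshold potassium current sharpens coincidence detection. Adjust it to body temperature and a membrane time constant of about 0.3 to 0.5 ms.
- Give each cell four to six excitatory inputs per side, with decay constants near 0.2 ms, and use time steps of about 10 microseconds. Keep single inputs subthreshold.
- Spread internal delays over roughly plus or minus 700 microseconds for human recordings. Add inhibition later, since its role in delay tuning is disputed.

Validate each stage in turn. Check input rates and vector strength with tones, then compare tone and noise delay curves with published gerbil or cat data. Tuning should flatten as interaural correlation falls. If it is flat even with identical noise, adjust synaptic strength first, since too much lets one ear drive the cell.

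Next, train a simple linear azimuth decoder on anechoic responses, freeze it, and test new sounds at decreasing direct-to-reverberant ratios. Expect estimates to compress toward the midline, with onsets holding up best. Include lead-lag clicks, bearing in mind that full precedence probably needs later stages. Also try broadband noise overlapped by a copy from the opposite side 1 to 4 ms later, where listeners favor the lead even without an onset difference. If your model does not, a plausible fix is to weight spikes during each channel's envelope rises, when interaural timing tends to favor the lead. A hemispheric rate difference is a good alternative readout if small-mammal physiology is your focus.

Run ordinary cross-correlation on the same nerve outputs throughout. It exposes bugs and shows what spiking adds. Cache the nerve spikes too, to speed up parameter sweeps.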